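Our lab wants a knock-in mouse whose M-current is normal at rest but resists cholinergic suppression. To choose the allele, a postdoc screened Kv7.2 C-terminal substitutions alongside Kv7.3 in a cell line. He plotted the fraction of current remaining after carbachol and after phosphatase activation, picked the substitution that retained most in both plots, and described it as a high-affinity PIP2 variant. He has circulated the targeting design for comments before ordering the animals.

The order should wait until we know how much current this allele carries at rest. Fractions remaining cannot tell us. Some Kv7 mutants withstand both kinds of depletion yet are undersupplied by normal PIP2 levels, possibly because lipid exchange is slowed in both directions. Such an allele could give us a mouse with a standing M-current deficit.

He should compare candidate and wild-type heteromers at +40 mV in pA/pF, with and without PIP5K, using the same channel DNA doses throughout. For each, he should divide the kinase group's mean by the untreated mean and bootstrap the difference in fold increase. Surface expression also needs measuring.

A healthy baseline with less enhancement than wild type supports his choice. A depressed baseline that PIP5K fully restores, despite normal surface expression, indicates a greater PIP2 requirement and disqualifies the allele. A low baseline with partial rescue also makes it unsuitable, although the cause stays uncertain. Slow decay or recovery describes timing and cannot overrule these findings.

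How often this happens is unknown, so the finalist deserves an excised-patch diC8-PIP2 curve as well.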